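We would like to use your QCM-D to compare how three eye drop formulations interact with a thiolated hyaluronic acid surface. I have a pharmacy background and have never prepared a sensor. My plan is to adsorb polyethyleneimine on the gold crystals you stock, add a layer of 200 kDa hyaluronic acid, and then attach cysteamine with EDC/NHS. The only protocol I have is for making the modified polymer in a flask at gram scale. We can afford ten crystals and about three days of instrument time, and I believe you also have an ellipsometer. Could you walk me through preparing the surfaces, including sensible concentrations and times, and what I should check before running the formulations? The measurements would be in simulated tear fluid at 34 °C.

I would thiolate the hyaluronic acid (HA) in a flask first, then adsorb it directly onto gold. Cysteamine added on the crystal can bind the gold and displace your layers, and exposed polyethyleneimine would attract anionic ingredients. Start a week before your booking, using these starting conditions.

1. Dissolve 100 mg sodium hyaluronate in 25 mL water. Add 100 mg EDC hydrochloride and 60 mg NHS, and hold at pH 5.5 for 20 minutes. Add 110 mg cystamine dihydrochloride (cysteamine's disulfide) and stir overnight near pH 6.5.

2. Add 400 mg DTT and hold at pH 8 for three hours to release the thiols. Dialyze cold for three days at pH 3.5 (12 to 14 kDa cutoff), initially with 0.1 M NaCl, then freeze-dry. Be thorough, because DTT also binds gold.

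3. Run Ellman's assay, aiming for roughly 100 to 300 µmol thiol per gram and none in the final dialysate.

4. Clean the crystals with UV/ozone for ten minutes, then 5:1:1 water, 25% ammonia and 30% hydrogen peroxide at 75 °C for five minutes, supervised and in a fume hood. Rinse, dry with nitrogen and record each by ellipsometry.

5. Immerse overnight in fresh 1 mg/mL polymer in degassed PBS, then rinse and keep wet.

Use day one to coat a pilot crystal in the instrument. Look for a frequency drop and dissipation rise that survive rinsing, then a dry thickness of around one to a few nanometers. If coverage is poor, try 2 mg/mL or buy thiolated HA.

That leaves three fresh crystals per formulation. Equilibrate in degassed tear fluid at 34 °C and 50 to 100 µL/min until drift is below about 2 Hz per hour. Apply prewarmed, equally diluted drops for 30 minutes, then rinse for at least 30. Compare the shifts after rinsing, because viscosity alone changes the signal. Finally, reclean the crystals for bare gold controls.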